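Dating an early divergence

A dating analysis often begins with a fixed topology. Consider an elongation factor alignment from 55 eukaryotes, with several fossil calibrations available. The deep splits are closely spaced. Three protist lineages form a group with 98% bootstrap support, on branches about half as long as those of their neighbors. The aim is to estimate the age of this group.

Before fixing the node, rank divergence independently of the tree. When faster lineages attract each other, the slow remainder can earn high support through ancestral similarity, and dating inherits the error.

Tally each sequence's unique substitutions in otherwise conserved columns, and see which branches attract 100 separately added random sequences under parsimony. Prune those receiving at least 5% and measure again, about four times, because the fastest conceal the next fastest. Should the three protists remain least diverged throughout, make any date conditional on corroboration from other genes, indels or introns.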